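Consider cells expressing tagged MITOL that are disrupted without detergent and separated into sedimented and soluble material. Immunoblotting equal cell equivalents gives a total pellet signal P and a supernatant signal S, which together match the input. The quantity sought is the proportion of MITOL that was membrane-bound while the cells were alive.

The signals arise from a membrane pool M, a cytosolic pool C and an amount R detached after lysis: P = M − R and S = C + R. Hence P/(P + S) understates the answer by R/(M + C). Because R can be substantial and is unknown, it must be minimized experimentally. Lyse on ice with 10 µM NMS-873 against p97, the suspected cause, remove nuclei, and sediment at 3,000 then 100,000 × g. The inhibitor's individual effect is unproven, so compare S/(P + S) against vehicle and assess C by imaging.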